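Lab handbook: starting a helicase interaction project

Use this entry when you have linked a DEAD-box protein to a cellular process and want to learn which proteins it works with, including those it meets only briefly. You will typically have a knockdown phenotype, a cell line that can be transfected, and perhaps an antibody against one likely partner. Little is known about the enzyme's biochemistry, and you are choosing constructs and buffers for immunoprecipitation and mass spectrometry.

The customary choice is a motif II E→Q mutant, but a substitution that traps one helicase's partners can weaken another's interactions, even with RNA still clamped.

1. Tag the full-length wild type, so that complexes assemble normally.
2. Lyse with 1 mM EDTA and no added magnesium or ATP, because blocking hydrolysis may prevent release. Skip chelation for ribosomes and other metal-dependent complexes.
3. Capture for an hour at 4°C and wash three times, retaining EDTA to maintain the stall.
4. Also try 5 mM magnesium acetate in place of EDTA, with and without ATP or AMP-PNP, because chelation has been tested on very few helicases.
5. Compare partner-to-bait blot ratios, checking against a negative control, so that bait yield does not mislead you. Use silver staining if you lack a candidate.
6. Send both nucleotide-free and nucleotide-containing samples for identification, because each can retain partners the other loses.
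7. Verify hits by endogenous reciprocal immunoprecipitation and purified-protein pull-downs, since some will be nonspecific.
8. Accept a mutant only when it recovers partners better, since lost ATPase activity does not demonstrate trapping.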